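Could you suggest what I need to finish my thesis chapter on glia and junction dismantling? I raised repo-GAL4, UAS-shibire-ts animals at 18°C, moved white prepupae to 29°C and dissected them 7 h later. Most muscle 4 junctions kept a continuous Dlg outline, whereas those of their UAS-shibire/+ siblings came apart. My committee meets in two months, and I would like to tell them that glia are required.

The customary comparison with UAS-only siblings changes two things at once, because your experimental animals gain both shibire expression and the driver chromosome. Under your conditions, repo-GAL4 by itself can arrest half or more of junctions, which could explain most of your phenotype. That estimate is thinly supported and may vary by stock, so test yours.

This week, start driver × background strain, UAS-shibire × background strain and driver × UAS-shibire together. Also outcross Gliotactin-GAL4 to learn whether it offers a cleaner baseline. Repeat your temperature shift on all of them at once, scoring Dlg and HRP separately.

Subtract whichever control proportion is higher from the experimental proportion, and get a confidence interval by resampling animals. If the driver-only pupae are heavily arrested, backcross or switch drivers, since a larger sample will not lift the ceiling on that difference.

Tell your committee that glia contribute only if an excess remains, a second driver with little background agrees, and developmental landmarks appear on time. Until then, describe the result as provisional.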